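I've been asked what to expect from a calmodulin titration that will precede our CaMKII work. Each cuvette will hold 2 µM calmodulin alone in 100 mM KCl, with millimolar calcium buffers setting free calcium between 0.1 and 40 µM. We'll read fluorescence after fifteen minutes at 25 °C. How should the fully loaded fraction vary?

This involves a four-site protein at modest ligand concentrations, where an equilibrium formula sometimes misleads. With a small calcium addition and a one-second readout, it can exaggerate modelled CaMKII autophosphorylation about a hundredfold, probably because loading lacks the time or the ions to finish.

Neither shortage exists in these cuvettes. The buffer replaces what calmodulin takes up, and fifteen minutes is ample even for the slow C-lobe. We will be measuring a true equilibrium.

I'll put each free calcium value into the Adair-Klotz equation, using constants for our salt and temperature. I expect almost no fully loaded calmodulin at 0.1 µM, a steep rise around 10 µM, and a majority fully loaded at 40 µM.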